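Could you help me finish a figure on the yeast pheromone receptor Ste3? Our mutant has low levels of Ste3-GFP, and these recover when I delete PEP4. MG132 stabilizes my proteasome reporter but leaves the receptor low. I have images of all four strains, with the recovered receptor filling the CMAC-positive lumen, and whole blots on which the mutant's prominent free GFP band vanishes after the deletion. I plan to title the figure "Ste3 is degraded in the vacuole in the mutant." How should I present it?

Keep your title. Rescue by PEP4 deletion becomes ambiguous when there is no sign of delivery, particularly for a soluble protein under nutrient control that reappears in the cytoplasm. The deletion might then be changing the signal for degradation, an idea that has yet to be tested. Your receptor is membrane cargo that you can see in the lumen, so the standard interpretation holds.

1. Lead with the GFP and CMAC images, because they establish the location. Give vacuolar and cytoplasmic intensities for each strain, showing individual cells and marking independent cultures.

2. Follow with the whole blot, including the region around 27 kDa. Beneath each lane, give the free GFP signal divided by the sum of free GFP and intact fusion. This shows that cleavage of the delivered receptor needs Pep4.

3. Finish with the MG132 result alongside your reporter, so readers can see that the inhibitor was active.

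State in the legend that restored abundance, luminal accumulation and Pep4-dependent tag release together demonstrate vacuolar degradation. Your existing data are sufficient.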